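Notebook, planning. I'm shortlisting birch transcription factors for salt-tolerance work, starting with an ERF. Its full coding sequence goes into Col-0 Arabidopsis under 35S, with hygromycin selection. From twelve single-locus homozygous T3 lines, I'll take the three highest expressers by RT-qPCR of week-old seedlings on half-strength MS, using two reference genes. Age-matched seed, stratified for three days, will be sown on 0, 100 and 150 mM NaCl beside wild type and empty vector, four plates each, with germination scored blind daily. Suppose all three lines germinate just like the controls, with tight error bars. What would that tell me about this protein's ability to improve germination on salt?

Tight error bars would mean these seeds really do behave like the controls, so I need to ask what else must be true before I blame the protein. Could the assay hide a benefit? Col-0 may nearly all germinate eventually on 100 mM NaCl, but 150 mM should slow it substantially, and daily scoring would catch a useful head start. Insertion effects and seed history don't trouble me either, with three independent lines, matched seed and stratification.

The timing of expression is less secure. I'm choosing lines on week-old seedlings, whereas germination is decided in the embryo and endosperm within days of imbibition. I can't assume 35S is equally strong there, although it generally works in mature embryos and has produced plenty of germination phenotypes. That weakens a negative somewhat without emptying it.

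The larger gap is that picking high expressers treats more transcript as more active protein, and this family has serious exceptions. Group VII ERFs begin with Met-Cys, and in air the exposed cysteine is oxidised, marking the protein for destruction. DREB2-type relatives carry an internal region that keeps them unstable, so overexpressing the intact sequence can do very little. Other ERFs need phosphorylation to accumulate or act. I'm using the full coding sequence, which preserves any such restraint, and I haven't established the subgroup. Salt might release it, but Arabidopsis seeds need not supply the signal that birch tissues do. All three lines would share that failure, and my RT-qPCR would look excellent regardless.

I would therefore conclude only that the native sequence under 35S doesn't improve Col-0 germination at these concentrations. I'm confident of that limit, though instability itself remains just a possibility. The candidate would stay on my shortlist as unresolved. Before transforming, I'll inspect the sequence for those destabilising features and, if one is present, build a stabilised version alongside. I'll also require evidence of the protein in salt-imbibed seeds before counting a negative against it.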